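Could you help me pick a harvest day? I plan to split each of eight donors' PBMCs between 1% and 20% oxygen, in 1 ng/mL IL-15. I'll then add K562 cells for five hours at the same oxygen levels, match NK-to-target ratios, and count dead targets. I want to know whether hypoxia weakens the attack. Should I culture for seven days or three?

Donor variability is the obvious worry, but each of your donors supplies both arms.

You are also judging a developing response at one late moment, which misleads if the difference has faded by then. In mice given a damaging dose, blood markers of heart injury can normalise before illness appears, probably because leakage subsides and the markers clear. Your cultures can do something similar: NK degranulation and IFN-γ are suppressed on day 3, but by day 7 the first equalises and the second reverses, the latter probably because dividing controls lose output.

That trap needs a readout whose deficit disappears, and you are counting dead targets. Killing starts to decline by day 3 and is still impaired on day 7, even with normal degranulation. So take the seven days. Run the challenge as planned, subtract spontaneous death in target-only wells at each oxygen level, and compare killing within donors.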